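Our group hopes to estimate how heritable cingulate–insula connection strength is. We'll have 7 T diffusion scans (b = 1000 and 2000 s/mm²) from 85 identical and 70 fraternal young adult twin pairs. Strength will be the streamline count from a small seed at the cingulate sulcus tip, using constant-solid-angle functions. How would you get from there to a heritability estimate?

Constant-solid-angle tracking from that seed stands out: dominant anterior–posterior orientations in deep frontal white matter block lateral streamlines, so you could be modeling mostly zeros. Inspect the counts first. If the route is often missing, align voxels and orientations across twins, and divide each direction's amplitude in that region by its across-subject standard deviation. Floor tiny divisors, restore voxel totals and retrack identically. This usually recovers the route, though the added streamlines may not represent axons. Fit your twin model to both corrected and uncorrected counts, and report the two estimates together.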